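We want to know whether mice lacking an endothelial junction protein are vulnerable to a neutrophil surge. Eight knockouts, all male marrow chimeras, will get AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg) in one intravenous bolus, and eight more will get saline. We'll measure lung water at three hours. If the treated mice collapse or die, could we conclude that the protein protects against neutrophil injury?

Your stimulus is two drugs arriving at once, and you are treating it as harmless in itself. A combination can have a toxicity that neither ingredient shows, and that toxicity is easily credited to whatever the experiment was about.

In your design, saline controls would stay well whether the culprit was the missing protein or the bolus alone. You could announce a protective role for the protein when normal mice would have died too. Nor would deaths implicate neutrophils.

Simultaneous AMD3100 and intravenous CXCL1 at your doses can rapidly kill mice, wild types included, for unknown reasons. The evidence is thin and varies between labs, so check tolerance in your own animals, using the gentler schedule. Give AMD3100, wait 20 minutes, and then give CXCL1. This has been tolerated, and should still provide a roughly additive surge of 10- to 14-fold. Pilot it in a few mice of each genotype, watching continuously after CXCL1 and stopping at distress under agreed humane endpoints. Then compare lung water in knockouts and wild types, with saline controls injected at both times.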